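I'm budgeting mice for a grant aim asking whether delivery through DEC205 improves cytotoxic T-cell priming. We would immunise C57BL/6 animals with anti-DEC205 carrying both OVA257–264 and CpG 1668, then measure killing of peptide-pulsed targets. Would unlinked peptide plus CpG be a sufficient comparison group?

No. Both attached cargoes bind dendritic cells without DEC205, so better killing wouldn't demonstrate targeting. With your design, an identically loaded isotype actually primes better.

Switch to a genetic fusion with full-length ovalbumin, on an antibody lacking Fc receptor binding, to remove the peptide route. Coupled CpG will still bind, so compare targeted and isotype constructs on ice at 30 nM, with and without excess unlabelled antibody or non-stimulatory phosphorothioate oligonucleotide. Because staining doesn't reliably predict priming, budget for an isotype fusion carrying CpG as your main comparison group.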